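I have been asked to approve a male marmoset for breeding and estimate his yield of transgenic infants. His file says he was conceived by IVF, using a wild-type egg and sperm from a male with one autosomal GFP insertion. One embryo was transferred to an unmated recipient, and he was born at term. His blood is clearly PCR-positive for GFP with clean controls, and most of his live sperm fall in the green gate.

My first question is whether that blood result belongs to him. Marmosets that share a pregnancy swap blood stem cells, so a non-carrier with a transgenic littermate can test positive in blood and skin, and may even have fluorescent sperm. With a carrier or untested littermate on file, I would want PCR on sperm and on fibroblasts cleared of blood cells before signing anything.

But only one embryo went into this recipient, and she had not been mated. There was no genetically different sibling to supply cells, even one lost early in pregnancy. His blood is his own, and the routine PCR establishes that he is a carrier. A biopsy and extra culture would add nothing to that decision.

He inherited the insertion at fertilisation, so I can treat him as hemizygous, with no concern about founder mosaicism. For one insertion, 1 − 0.5^n gives 50%. Having more than half his sperm green fits this, because connected spermatids share protein. I will approve the pairing and forecast that about half his infants will carry GFP.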